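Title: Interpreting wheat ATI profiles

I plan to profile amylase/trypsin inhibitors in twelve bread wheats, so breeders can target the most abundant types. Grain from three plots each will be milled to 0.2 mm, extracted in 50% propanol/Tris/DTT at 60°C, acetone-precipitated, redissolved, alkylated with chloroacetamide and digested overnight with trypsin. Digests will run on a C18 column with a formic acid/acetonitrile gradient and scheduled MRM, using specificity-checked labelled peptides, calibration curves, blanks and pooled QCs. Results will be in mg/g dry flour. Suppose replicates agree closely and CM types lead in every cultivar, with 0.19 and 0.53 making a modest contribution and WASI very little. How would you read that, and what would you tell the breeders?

Close agreement between replicates shows that the procedure is repeatable, but the ranking also depends on how much of each protein reaches the instrument. Specificity-checked labelled peptides and calibration curves deal reasonably with interference and unequal ionisation, while blanks and pooled QCs cover carryover and drift. Fine milling should limit differences in solvent access. These proteins could inhibit or resist trypsin, but reduction and alkylation should largely dismantle the disulphide-stabilised folds responsible.

The extraction solvent is a more serious concern. Warm 50% propanol with DTT is well suited to dissolving gluten proteins, and CM types, named for their solubility in chloroform and methanol, are also likely to tolerate it. By contrast, 0.19, 0.53 and WASI are water- and salt-soluble proteins. Alcohol, heat and reduction together may unfold some of them and leave them aggregated in the discarded flour residue. Acetone precipitation and incomplete redissolution could add further unequal losses. The method could therefore favour CM types and produce the very pattern described, though laboratories report mixed results on such selective losses.

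Labelled peptides cannot correct for protein that never entered the digest, and pooled QCs share the same losses. Consistency across twelve cultivars is equally compatible with real biology and a common extraction bias. WASI may well be a minor component, and CM types may truly be abundant, but the modest share of 0.19 and 0.53 is insecure. Comparisons of one protein across cultivars are safer than comparisons between types.

The values should be read as amounts recovered by this method, and breeders should be told not to prioritise CM types yet. One check should come first: extract a few contrasting flours and their propanol residues with aqueous salt or bicarbonate buffer, then digest without acetone precipitation and quantify with the same assay. Substantial extra 0.19, 0.53 or WASI would call for a revised ranking, whereas little would support the present one. Some bias seems likely, although whether it changes the leading type is uncertain.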